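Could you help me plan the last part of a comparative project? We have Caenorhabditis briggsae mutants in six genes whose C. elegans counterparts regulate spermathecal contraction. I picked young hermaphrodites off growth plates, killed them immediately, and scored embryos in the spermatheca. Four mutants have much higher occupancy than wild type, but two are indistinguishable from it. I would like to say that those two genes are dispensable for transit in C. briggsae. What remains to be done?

Watch those two mutants ovulate while immobilized before making that claim. In C. elegans, normal occupancy can coexist with failure of most transits in restrained animals, possibly because crawling helps empty a weak spermatheca. The evidence is narrow, so you will need to check your species directly.

First, mount wild-type young adults on 5% agarose with 0.05 µm polystyrene beads, and adjust the preparation until nearly all complete transit.

Next, film both mutants and wild type identically under DIC. Capture the first ovulation at one frame per second, stopping at exit or 30 minutes. Ten animals per strain leave about a 3% chance of seeing no failures if the true rate is 30%.

Then count every unfinished or reversed transit as a failure and apply Fisher's exact test. Compare entry, dwell and exit times as well.

Keep your four existing hits, and report both assays. Treat either remaining gene as apparently dispensable only if its movies are also normal. Otherwise, call the mutant defective under immobilization, since it might simply be sensitive to mounting.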